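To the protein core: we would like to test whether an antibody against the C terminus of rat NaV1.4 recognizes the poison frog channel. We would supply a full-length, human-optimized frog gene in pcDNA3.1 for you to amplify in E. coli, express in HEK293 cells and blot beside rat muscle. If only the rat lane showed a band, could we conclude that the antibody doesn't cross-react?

Thank you for the request. Your negative result would depend on a long insert coming through bacterial growth unchanged. Some inserts don't, probably because cells carrying shortened versions grow faster, and rewriting a gene for better expression needn't remove whatever burdens them. Here a deletion could remove the epitope or shift the reading frame ahead of it. The frog lane would be blank, the rat control would look fine, and you might discard a useful antibody.

Poison frog NaV1.4 can rearrange in this vector despite commercial optimization. The remedy, though supported by few examples, is to resynthesize the same protein's gene with as little nucleotide identity to the original as practical. If you already own the optimized version, we can screen extra colonies in a strain for unstable DNA at 30 °C, but that may not suffice. Please prepare the divergent design meanwhile, and order it with supplier optimization disabled if independent clones keep rearranging. Before interpreting a blank lane, we would need the preparation fully sequenced and independent evidence of expression.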